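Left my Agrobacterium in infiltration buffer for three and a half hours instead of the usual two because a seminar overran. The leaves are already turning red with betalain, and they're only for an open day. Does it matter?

No, it doesn't matter. Three and a half hours is well within the normal range for Agrobacterium in infiltration buffer, and the red colour shows that the transfer worked and the betalain genes are being expressed.

Keep the plants watered and in their usual light, and the colour should deepen until around five to seven days after infiltration. Leave the leaves attached until the open day so that they stay fresh, and put an uninfiltrated plant alongside so visitors can see the difference.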